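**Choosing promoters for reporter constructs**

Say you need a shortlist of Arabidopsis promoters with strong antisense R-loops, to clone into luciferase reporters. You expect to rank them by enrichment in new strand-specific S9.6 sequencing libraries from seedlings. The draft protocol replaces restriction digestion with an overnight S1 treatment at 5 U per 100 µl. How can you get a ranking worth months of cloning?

**Fix the digest first.** Your ranking rests on enrichment, and that S1 treatment weakens enrichment at known Arabidopsis peaks and departs substantially from restriction-based maps. Mung bean nuclease tracks those maps closely and distinguishes the strands well, as antisense calls require.

Give the DNA 5 U of mung bean nuclease per 100 µl for a night at 37 °C. Follow with phenol-chloroform extraction, sonication to approximately 250 bp, S9.6 capture and single-stranded library preparation. Rank promoters by antisense signal, and clone the strongest candidates whose peaks vanish in an RNase H-pretreated control.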